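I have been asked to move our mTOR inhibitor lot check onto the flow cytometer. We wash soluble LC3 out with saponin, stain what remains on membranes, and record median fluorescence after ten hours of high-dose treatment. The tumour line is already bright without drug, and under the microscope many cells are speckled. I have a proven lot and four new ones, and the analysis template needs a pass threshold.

My first thought is to require a rightward shift. But the retained signal is mostly LC3-II, whose abundance reflects formation divided by clearance on any instrument. These speckled cells may have high basal flux. If the drug accelerates clearance more than formation, a good lot will shift the histogram left within hours.

That behaviour is only thinly documented, so the proven lot must show me the direction first. I will run vehicle, drug, 40 µM chloroquine and the combination at fixed density, medium and timing. A fixable viability dye will let me exclude dead cells. Three independent runs will give me a range for the drug-to-vehicle ratio of background-subtracted medians.

If the proven lot dims the cells, new lots must dim them into that range, and chloroquine must prevent the dimming. Otherwise I could be rewarding reduced formation. I will also require loss of phospho-S6 in a parallel sample without chloroquine. If chloroquine alone fails to brighten the cells, or the proven lot fails, I will repeat the run.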